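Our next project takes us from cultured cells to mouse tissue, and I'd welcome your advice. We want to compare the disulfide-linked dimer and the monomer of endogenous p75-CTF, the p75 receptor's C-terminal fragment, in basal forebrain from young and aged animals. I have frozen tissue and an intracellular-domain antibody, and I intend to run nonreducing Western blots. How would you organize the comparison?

Begin with spare extract in reductant-free buffer, and keep that buffer if the bands are clean. Inspect the whole lane, though. In cell lysates, unreduced p75-CTF can form a heavy smear with little monomer, so a weak monomer band may mislead you. There, 1% β-mercaptoethanol appears to clean up the lane while retaining Cys257-linked dimer. Tissue at endogenous expression may behave differently, so if yours smears, try 1% with this check.

1. Divide one dimer-containing extract into equal aliquots at 0% and 1% final β-mercaptoethanol, and heat both the same way.
2. Load them on a single gel, leaving a gap so that diffusing reductant does not reach the untreated sample. Put a reduced reference, made with 5%, well away from both.
3. Look for reduced smearing without loss of intensity from the dimer near 50 kDa.

Treat the ratios as relative, since they need not match the proportions in the brain. If the dimer weakens, don't adopt 1%. If it holds and the lane clears, process young and aged samples identically at 1% and put that final concentration in your methods.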